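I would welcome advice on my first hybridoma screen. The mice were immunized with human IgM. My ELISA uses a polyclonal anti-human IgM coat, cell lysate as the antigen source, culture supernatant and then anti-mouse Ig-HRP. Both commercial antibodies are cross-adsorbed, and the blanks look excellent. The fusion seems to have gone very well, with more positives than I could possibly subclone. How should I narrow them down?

Most people would raise the cutoff and keep the darkest wells, but that could select for IgM secretion alone. Your coat may bind mouse IgM directly, probably because adsorption with mostly IgG leaves antibodies against shared μ epitopes. The conjugate then correctly detects that mouse antibody, so adsorbing it further cannot help, and blanks reveal nothing.

The most useful step is to repeat the screen with protein G-HRP alongside your current conjugate. Protein G sees IgG but neither species' IgM. Use an F(ab')2 coat for those plates, because it would also see intact capture IgG.

Test each supernatant with and without lysate, and isotype it. Subclone first from wells that need lysate and react with both detectors. Keep lysate-dependent IgG wells that protein G misses, as it is less sensitive. If you want IgM clones, judge them on directly coated antigen. Verify your finalists on purified IgM and on cells with and without IgM.

Experience with this problem is limited and lots vary, so include an unrelated mouse IgM at a concentration typical of your supernatants. Coat-dependent color without lysate exposes the artifact. With protein G, that control should go blank while a known mouse IgG against human IgM remains positive.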